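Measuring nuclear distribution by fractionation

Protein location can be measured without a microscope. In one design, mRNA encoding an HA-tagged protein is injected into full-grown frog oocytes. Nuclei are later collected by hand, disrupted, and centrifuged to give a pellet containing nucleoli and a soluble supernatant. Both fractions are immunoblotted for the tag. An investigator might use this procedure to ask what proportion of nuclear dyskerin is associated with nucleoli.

An anti-HA blot follows only protein made after injection, and therefore shares the limitation of fluorescent fusions. The nucleoli predate that protein. New dyskerin can remain nucleoplasmic although native dyskerin is nucleolar, probably because existing complexes rarely release their core subunits. A soluble HA band could thus badly understate the nucleolar share, even when tagged Gar1 pellets normally.

Load equal nuclear equivalents of each fraction, and probe for endogenous dyskerin in uninjected oocytes alongside the tagged samples. Use fibrillarin to verify nucleolar recovery. For each protein, calculate pellet / (pellet + supernatant) from signals within the linear range. The endogenous value answers the question, and a much lower tagged value indicates poor incorporation. This check matters because the evidence for the effect is limited and comes from imaging.

If a tag is essential, as when comparing mutants, switch to embryos, where new dyskerin does accumulate. Inject 100–500 pg of mRNA at the one- or two-cell stage, wait until after gastrulation, and confirm full-length localization by immunostaining before interpreting any mutant.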